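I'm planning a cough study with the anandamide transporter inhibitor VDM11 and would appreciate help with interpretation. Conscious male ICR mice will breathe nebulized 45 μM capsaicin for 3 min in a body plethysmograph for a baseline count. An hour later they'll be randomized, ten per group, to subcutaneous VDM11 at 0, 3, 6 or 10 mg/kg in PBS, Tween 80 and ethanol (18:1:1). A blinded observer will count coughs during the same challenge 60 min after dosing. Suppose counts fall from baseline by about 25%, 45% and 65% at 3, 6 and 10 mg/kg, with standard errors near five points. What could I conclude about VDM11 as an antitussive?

Let's start with what could lower a second cough count without any drug. Capsaicin can desensitize airway nerves, and our challenges are about two hours apart. Handling, habituation and the injection could also contribute. At a typical 10 ml/kg, the 5% ethanol would supply roughly 0.4 g/kg, a modest dose that a mouse should largely clear within the hour.

Now we put those effects beside the numbers. Every group gets the same two challenges, timing and solvent, and allocation is random, so these influences should lower all groups similarly. Yet we have falls of 25%, 45% and 65%. The difference between the lowest and highest doses is 40 points, with a standard error of about seven. Even if the entire 25% fall came from repetition and solvent, the top dose would leave 35% of baseline against 75%, roughly halving the cough count. Our zero-dose group measures that shared decline directly.

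We should also ask whether the mice might cough less because they are sedated, since enhanced cannabinoid signalling can reduce activity. Explaining a halving of a protective reflex that way would probably take evident sedation or depressed breathing. That seems unlikely with an uptake inhibitor at these doses, and we can check breathing in the plethysmograph traces already being collected.

We could therefore conclude that subcutaneous VDM11 dose-dependently suppresses capsaicin-evoked cough in these mice. We should report each effect against the vehicle group's change, which will determine the net size and whether 3 mg/kg works at all. The result is consistent with increased endogenous anandamide, but does not establish transporter inhibition or a particular receptor as the cause, since VDM11 can also affect anandamide hydrolysis. Testing reversal with a CB1 antagonist would be a useful next step.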